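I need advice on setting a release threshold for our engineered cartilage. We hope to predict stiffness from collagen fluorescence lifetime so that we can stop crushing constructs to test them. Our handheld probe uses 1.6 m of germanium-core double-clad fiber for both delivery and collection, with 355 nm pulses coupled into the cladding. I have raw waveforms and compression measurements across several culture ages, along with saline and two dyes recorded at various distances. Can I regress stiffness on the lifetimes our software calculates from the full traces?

Recalculate those lifetimes first, or your threshold may depend on how closely someone holds the probe. Full traces contain fluorescence from the fiber, which shares collagen's emission bands. Its fraction grows whenever a construct is dim or distant.

Fortunately, the fiber does not glow evenly along its length. With your coupling, it emits mostly at the laser end, producing an early burst. Cartilage emission appears after the trip to the tip and back, about 16 ns later for 1.6 m. If the burst makes up a tenth of the light, it pulls the mean arrival time about 1.6 ns earlier, which could swamp the effect of maturation. The same delay lets you cut it out.

1. Check that the coupling minimizes light in the core. Repeat any recordings in which the burst saturated the detector.
2. Plot saline over a construct trace and find the delayed pulse belonging only to the construct.
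3. Discard everything before the low point between the pulses. Retain the complete rise and five to seven lifetimes of the tail, then subtract the constant baseline.
4. Require a flat saline trace over that interval. If it slopes, subtract it from existing data and consider a longer probe.
5. Process one dye identically. For each channel, its centroid minus its accepted lifetime defines t₀.
6. Use the retained signal I(t) to find each construct's intensity-weighted lifetime, τ = ΣtI(t)/ΣI(t) − t₀.
7. Confirm that the remaining dye gives its accepted value at every distance. The technique has been demonstrated on only one system, so yours needs this test. Also rule out fluorescent tip glue or sheathing, which would emit inside the retained interval.
8. Regress stiffness on the corrected lifetimes, choose the threshold at which the lower prediction bound meets your stiffness requirement, and validate it on batches excluded from the fit.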